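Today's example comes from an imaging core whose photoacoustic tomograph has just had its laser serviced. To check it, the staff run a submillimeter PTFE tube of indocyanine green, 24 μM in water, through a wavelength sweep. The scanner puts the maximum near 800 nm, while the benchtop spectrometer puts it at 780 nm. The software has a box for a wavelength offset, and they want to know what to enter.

Typing in twenty assumes that both instruments saw dye in the same state. They probably did not. This dye leaves water for the PTFE wall, where it appears to aggregate. Its peak moves to the red, and its shoulder grows relative to that peak. You may remember that dimers in solution absorb further to the blue, but that does not predict what happens on this wall.

So how do we tell a changed sample from a faulty laser? We use absorbers that stay dissolved. Match copper and nickel sulfate to the dye's peak absorbance, take cuvette spectra, and image all three with a water blank in identical tubes.

Look at the pictures first. A dye ring among solid sulfate discs means adsorption, whereas rings everywhere suggest bandwidth or reconstruction. Next, take background-subtracted means over whole tubes, divide by copper's signal and multiply by copper's absorbance. If nickel lands on its cuvette curve, the box stays empty. Evidence for the shift's size is slim, so run these controls on each setup.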